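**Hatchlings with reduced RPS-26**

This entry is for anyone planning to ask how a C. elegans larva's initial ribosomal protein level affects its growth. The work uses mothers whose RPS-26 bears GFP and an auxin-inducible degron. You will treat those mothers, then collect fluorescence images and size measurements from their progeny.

Germline drivers differ in whether maternal auxin lowers hatchling RPS-26: sun-1p::TIR1 does, while a gld-1p::TIR1 line does not. The cause remains unresolved.

1. Choose sun-1p, so that the larvae actually start depleted.
2. Shift well-fed L4 mothers to 250 µM IAA for 24 hours at 25°C, then hatch embryos off auxin to limit further exposure.
3. Leave some same-strain mothers untreated, because tagging slightly reduces body size.
4. Read GFP per pixel at hatching, before levels recover, and expect about 10% less.
5. With that decrease verified, compare growth between about 2.5 and 6 hours after hatching.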